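A sphingolipid and its deuterium-labelled twin leave a chromatography column almost together, yet I read that their response ratio can drift over a run lasting days. Nobody knows why. With just one calibration, late samples then read too high or too low. What I take from this is that even a closely matched internal reference needs its behaviour verified.

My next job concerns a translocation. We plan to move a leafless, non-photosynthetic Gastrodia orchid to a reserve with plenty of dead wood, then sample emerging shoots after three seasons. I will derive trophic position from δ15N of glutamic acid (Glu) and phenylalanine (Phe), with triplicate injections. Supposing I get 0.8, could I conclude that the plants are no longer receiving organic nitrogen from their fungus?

This number also rests on a built-in standard, and I cannot see from the number alone whether signal or standard has shifted. Glu corresponds to the lipid and Phe to its twin. If Phe climbs, the position falls, and I might declare a working partnership dead. The resemblance stops at the arithmetic, however. Frequent recalibration helps with lipids, but would do nothing about a change inside the plant.

And such a change is known. Mycoheterotrophs do not retain their fungus's Phe value. The data are sparse, but it rises some 11–20‰, probably through deamination, while Glu stays about level. So 0.8 is quite ordinary for a fungus-fed orchid and would not show failure.

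I will request fungal tissue and several autotrophs from replicate 2 × 2 m plots around the transplants, then work out enrichment for Glu and Phe individually. I will report support for continued uptake if both stand clear of the variation among autotrophs, and Phe has gained more than Glu relative to the fungus.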